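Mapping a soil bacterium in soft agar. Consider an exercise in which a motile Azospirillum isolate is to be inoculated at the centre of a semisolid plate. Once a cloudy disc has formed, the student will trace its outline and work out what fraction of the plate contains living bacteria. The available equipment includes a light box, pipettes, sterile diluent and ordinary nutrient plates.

Equating the traced disc with the inhabited area risks leaving out millions of cells per millilitre. On four-colony swim plates of Bradyrhizobium diazoefficiens USDA 110, transparent agar 4 mm outside the edge contains about 10⁷ CFU/ml. Azospirillum needs its own measurement.

Collect agar roughly 16, 8, 4 and 2 mm from the outline, moving inward and changing tips. Disperse, dilute and plate it alongside agar from an uninoculated plate and a sample spiked with known cell numbers. Mark a position as empty, to the detection limit, only when it matches the blank and the added cells are recovered well.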